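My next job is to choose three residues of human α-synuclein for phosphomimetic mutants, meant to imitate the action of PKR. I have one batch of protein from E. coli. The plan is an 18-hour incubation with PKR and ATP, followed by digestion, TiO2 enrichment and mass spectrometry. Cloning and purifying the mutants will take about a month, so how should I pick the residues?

Taking the three most confident identifications won't do, because identification doesn't show that PKR added the phosphate. In this system, about half the sites seen with PKR also turn up with ATP alone. The picture isn't the same in every lab, so I need to see what my own batch does.

I'll run three separate reactions with PKR and three with only substrate and ATP. Sites come and go between runs, and a lone control would miss roughly half the shared ones. Each sample gets the same β-casein spike, digestion, enrichment, acquisition and search. A blank and the controls go on the instrument first, and I'll count detections per site in each condition.

Should the controls show sites, comparing amounts may single out PKR's contribution. I'll integrate every phosphopeptide in all six runs, identified there or not, divide by the β-casein signal, and require an increase beyond the spread of the replicates.

I'll choose from the sites that pass, or from all reproducible sites if the controls are clean, and confirm my picks independently. The others stay on the list as possible targets.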